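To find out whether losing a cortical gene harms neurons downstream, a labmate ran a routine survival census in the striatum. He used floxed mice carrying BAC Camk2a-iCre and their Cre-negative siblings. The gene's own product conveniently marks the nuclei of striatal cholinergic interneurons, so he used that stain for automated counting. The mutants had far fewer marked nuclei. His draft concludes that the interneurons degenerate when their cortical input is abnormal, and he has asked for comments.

The census cannot show degeneration, because the driver can delete the marker in the very cells being counted. BAC Camk2a-iCre reaches beyond projection neurons into roughly 80% of striatal cholinergic interneurons. An efficiently deleted marker largely confined to them should vanish from about 80–90% of its usual nuclei even if every cell lives.

The most important repair is an independent count. He should stain matched sections from both genotypes for choline acetyltransferase (ChAT) and the nuclear protein, then score each separately per square millimeter. Normal numbers of ChAT cells with unstained nuclei would indicate deletion in surviving neurons. Fewer ChAT cells would leave both death and ChAT downregulation open.

Next, he should work out how much loss deletion alone predicts. After verifying the driver stock, he should use control sections to find the share of protein-positive cells that contain ChAT, called f. He also needs the share of ChAT cells that contain the protein, which shows how complete his marker was to begin with. A cross between the driver and a Cre reporter then gives r, the share of ChAT cells that have recombined. Staining for adult CaMKIIα is no substitute, since past Cre activity leaves a permanent deletion.

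The expected mutant count is the control count multiplied by 1 − f × r, provided that residual protein has cleared and other expressing cells are spared. For example, f = 0.95 and r = 0.8 would leave about a quarter. Some mismatch is unsurprising because loci recombine with different efficiencies. The 80% figure also has a narrow basis, so he should measure r at his own age and striatal level.

Any remaining claim about cortical input needs a deletion restricted to cortex, for instance by local viral Cre.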